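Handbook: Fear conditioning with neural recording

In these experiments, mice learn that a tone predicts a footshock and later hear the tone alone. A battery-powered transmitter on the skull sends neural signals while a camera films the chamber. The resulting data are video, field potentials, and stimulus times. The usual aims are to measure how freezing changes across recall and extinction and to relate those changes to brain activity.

Establish that freezing is scorable before committing a cohort. Even adult males may rest the transmitter against the floor or wall, nose down or head tilted. Freezing and rest then look alike, so agreement between software and observers does not validate the score. The evidence is only qualitative, and neither a safe weight nor a benefit of habituation is established. Steps 1 to 3 are reasoned precautions.

1. Weigh everything, including battery, connector, and cement, because the neck carries it all. Choose the lightest, lowest, best-centered arrangement. Consider a counterbalanced tether and commutator if bout timing is essential.

2. Run a pilot in habituated, unconditioned mice, filming full-length sessions with and without the device. Include a side view, since propping can be invisible from above. Compare locomotion, immobility, and propping time.

3. If the device produces propping or raises immobility beyond day-to-day variation, reduce or support the load and pilot again. Calibrate a motion threshold only when posture is normal.

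4. After conditioning, confirm low baseline immobility that rises with the tone. Report ambiguous time separately and test conclusions both ways, because including it inflates freezing and excluding it discards real bouts.

5. If ambiguity remains frequent, report freezing only from a separate, unequipped cohort given the same protocol. Compare tone-aligned recordings with baseline, since individual bouts cannot be identified.

6. For dorsomedial prefrontal recordings, optionally examine episodes of strong 4 Hz oscillation, which is linked to freezing. Apply a zero-phase 2–6 Hz filter and take the Hilbert amplitude envelope. Mark times above its median plus one median absolute deviation, both taken from before the first tone. Confirm a distinct spectral peak and a rise in the ratio of 2–6 Hz to 1–100 Hz power during conditioned tones. Call these episodes a neural state, because the threshold is not a validated freezing detector and using it to show prefrontal encoding of freezing would be circular.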